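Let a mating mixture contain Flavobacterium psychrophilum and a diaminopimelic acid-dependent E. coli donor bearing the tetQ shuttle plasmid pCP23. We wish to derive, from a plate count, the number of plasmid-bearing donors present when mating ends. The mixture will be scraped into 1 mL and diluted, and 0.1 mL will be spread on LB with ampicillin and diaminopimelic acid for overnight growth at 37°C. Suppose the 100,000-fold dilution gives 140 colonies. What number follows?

Each colony arises from a cell able to grow under the plating conditions. When F. psychrophilum matings spend a week on cool tetracycline-TYES plates, that includes recipients without plasmid, which inflate the count. Here the plates are at 37°C, where F. psychrophilum cannot grow, so only ampicillin-resistant donors contribute.

For donor concentration N, plated volume v and dilution factor D, the expected count is C = Nv/D. Rearranging gives N = CD/v, or 140 × 100,000 / 0.1 per mL. Report 1.4 × 10⁸ donor colony-forming units in the 1 mL suspension.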